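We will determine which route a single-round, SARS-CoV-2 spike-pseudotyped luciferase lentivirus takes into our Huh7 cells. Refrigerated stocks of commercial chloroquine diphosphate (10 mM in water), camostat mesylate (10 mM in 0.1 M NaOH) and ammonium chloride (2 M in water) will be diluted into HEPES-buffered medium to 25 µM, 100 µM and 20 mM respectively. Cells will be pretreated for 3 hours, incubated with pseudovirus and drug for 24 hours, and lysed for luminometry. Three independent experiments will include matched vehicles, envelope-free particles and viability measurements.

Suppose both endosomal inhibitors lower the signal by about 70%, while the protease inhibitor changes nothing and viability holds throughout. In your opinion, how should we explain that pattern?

Consider what your camostat experiences before it meets a cell. It has two ester bonds and sits in 0.1 M NaOH, at about pH 13. Hydroxide attacks both, including the aryl guanidinobenzoate ester that it needs to acylate TMPRSS2. Its lifetime there is roughly seconds to minutes, so refrigeration cannot preserve it. Dilution into HEPES restores the pH but cannot rejoin the fragments. Although 100 µM is a generous dose, storage allows so many half-lives that your cells will receive essentially inactive hydrolysis products. Vehicle, viability and envelope-free controls would all look normal.

Chloroquine and ammonium chloride, meanwhile, survive in water and raise endosomal pH soon after reaching the cells. Over 27 hours they could also affect later lentiviral steps or luciferase expression, but that is unlikely to explain a 70% fall with both drugs in healthy cells.

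I would read the pattern as substantial dependence on endosomal acidification, alongside a camostat arm that failed because the drug was destroyed. Huh7 cells generally express little TMPRSS2, so active camostat might also do little, but this experiment has not tested that. Nor can you assign the remaining 30% to surface fusion, since endosomal inhibition may be incomplete. Make fresh camostat in water or DMSO, confirm that it inhibits trypsin or entry into Calu-3 cells, and repeat it alone and with ammonium chloride or E-64d. If verified camostat still adds nothing, you can conclude that entry is mainly endosomal with little TMPRSS2 contribution.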